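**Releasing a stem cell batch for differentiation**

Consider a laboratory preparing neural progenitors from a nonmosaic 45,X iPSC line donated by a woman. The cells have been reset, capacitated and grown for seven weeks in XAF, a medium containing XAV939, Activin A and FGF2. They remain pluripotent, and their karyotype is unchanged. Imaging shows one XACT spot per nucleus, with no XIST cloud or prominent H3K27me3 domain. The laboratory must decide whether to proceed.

Had these been XX cells, the absence of both XIST and the H3K27me3 domain would suggest eroded X inactivation. Such cells appear better preserved in E8 after capacitation, as the Wnt inhibitor in XAF does not safeguard silencing. They are judged on those two marks because XACT may remain on a newly inactive chromosome.

A 45,X cell, however, has just one X, which stays active. There is nothing to erode, and the staining is normal. The laboratory should keep its medium, release the batch and differentiate as planned.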